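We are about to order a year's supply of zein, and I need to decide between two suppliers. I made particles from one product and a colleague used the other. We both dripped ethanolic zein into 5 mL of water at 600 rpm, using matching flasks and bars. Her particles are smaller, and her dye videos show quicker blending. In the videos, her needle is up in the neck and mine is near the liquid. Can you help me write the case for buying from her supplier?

Hold the order, because supplier and needle position changed together. At this scale, drops falling a few centimetres can blend around five to eight times sooner than drops released at the surface. That is at least comparable to doubling the rpm, so matching your stirrers did not match your mixing.

First establish a shared setting. Combine three clamped heights, such as 0, 2 and 3.5 cm from the liquid, with 200, 400 and 800 rpm, and include your two original arrangements. Both variables matter because a fall may achieve nothing in sluggish circulation. Film four or more indicator additions per combination, and time when the spread of green pixel intensity has completed 95% of its approach to the mixed value. Treat gaps within replicate scatter as unresolved.

Next, have one person prepare replicate batches from both products at one height and speed, keeping needle, flow and concentration identical. Compare size, polydispersity and yield. The effect on zein cannot be predicted from dye timing alone. If her material still performs better, you have your purchasing case. Otherwise, decide on price and consistency.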